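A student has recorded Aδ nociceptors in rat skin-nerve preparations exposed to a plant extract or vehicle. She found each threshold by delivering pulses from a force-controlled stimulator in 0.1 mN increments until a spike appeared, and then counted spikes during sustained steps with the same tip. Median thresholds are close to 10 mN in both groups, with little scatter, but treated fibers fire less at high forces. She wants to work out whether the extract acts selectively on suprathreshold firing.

A threshold found with a series of discrete forces is the true threshold rounded up to the next force tested. If a fiber is silent at force a and fires at the next force b, its threshold T satisfies a < T ≤ b. We record b, so the rounding error can approach b − a.

Now let a treatment move T. The record stays the same whenever the old and new values share an interval. The largest fractional rise that can hide is therefore about b/a − 1.

For von Frey filaments, b/a is often 1.5 to 2.5, so rises of 50% or more can vanish, and hand application blurs things further. Matching medians then say little. The remedy follows from the formula: shrink the interval toward zero by using a continuous, feedback-controlled ramp and reading the force at the first spike.

Here, however, b − a is 0.1 mN. Near 10 mN, the largest hidden rise is about 0.1/10, or 1%. A stimulator delivered the force, so there is no hand noise either. Her thresholds already have ample resolution, and she can analyze them as usual without new recordings.

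First, she should state how large a threshold change would matter biologically. Second, she should calculate the treated-to-vehicle threshold ratio and its confidence interval, allowing for fibers that came from the same animal. Fine increments remove the rounding problem, but sampling uncertainty still needs reporting. Third, she should compare the groups' spike counts across the sustained steps.

Finally, write firing above threshold as approximately R = g × (F − T), where F is force and g is gain. With T unchanged, a lower R at the same F implies a lower g, visible as a shallower slope against F − T. Provided her interval excludes a meaningful shift, the straightforward reading is right: the extract reduces suprathreshold firing and preserves threshold.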